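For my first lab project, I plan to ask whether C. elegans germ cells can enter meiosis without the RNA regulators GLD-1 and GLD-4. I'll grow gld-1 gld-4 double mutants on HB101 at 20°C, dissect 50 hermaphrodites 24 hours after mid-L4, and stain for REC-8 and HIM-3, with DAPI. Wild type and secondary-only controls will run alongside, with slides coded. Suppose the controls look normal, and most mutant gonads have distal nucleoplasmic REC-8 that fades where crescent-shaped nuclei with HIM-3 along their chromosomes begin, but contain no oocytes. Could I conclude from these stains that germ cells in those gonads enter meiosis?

Your stains report where two proteins sit and how the chromatin is arranged, so the issue is whether cells that never entered meiosis could produce the same picture.

Under the usual staining conditions, nucleoplasmic REC-8 marks the proliferative zone. Its fading alone would be weak evidence, since poor antibody penetration could also cause that. But HIM-3 appears in the very region where REC-8 fades, showing that antibodies reach those nuclei. Crescent shapes alone could also mislead, because distorted, dividing or dying nuclei sometimes look similar with DAPI. Those nuclei would not be expected to assemble HIM-3 along their chromosomes, however. HIM-3 is a meiotic axis protein, and its chromosomal loading is much stronger evidence than diffuse expression or a few aggregates would be.

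Nonspecific fluorescence is also a poor explanation. Your secondary-only controls address background, the wild type shows that the antibodies give the expected pattern, and coding the slides limits scoring bias. An artefact would have to make all three features change together at the same boundary.

The missing oocytes don't contradict entry, because oocyte formation comes much later. Cells can begin meiotic prophase and then arrest or return to mitosis, and the latter is well known in gld-1 mutants. Nor would it be surprising for entry to survive the loss of these two regulators, since the GLD-2 polymerase is still available to promote it.

So yes, with that result you could conclude that germ cells in those gonads enter meiosis, with little risk of being misled by the stains. Go ahead as planned, and report the fraction of gonads showing the pattern. Keep the claim to entry into meiotic prophase, since these observations would not establish normal progression or completion.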